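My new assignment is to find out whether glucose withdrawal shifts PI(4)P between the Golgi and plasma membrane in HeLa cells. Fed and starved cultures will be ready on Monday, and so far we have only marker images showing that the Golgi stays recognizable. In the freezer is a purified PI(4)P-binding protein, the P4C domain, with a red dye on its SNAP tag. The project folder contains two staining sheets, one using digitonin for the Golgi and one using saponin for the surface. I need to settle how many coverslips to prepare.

Those sheets look like antibody protocols. An antibody largely misses one pool in each detergent, but I have recombinant P4C, which can label the plasma membrane, Golgi and endosomes in the same cell. Following both sheets would double my coverslips and cost me the pairing I need to see a shift within cells. I will prepare one series, with markers for all three compartments.

It is not known why the reagents behave differently, so I should keep the whole recipe intact.

1. I add 4% paraformaldehyde and 0.2% glutaraldehyde in PBS, warmed to 37°C, and leave it for 20 minutes at room temperature.
2. I rinse twice, then quench for 20 minutes with 50 mM ammonium chloride in PBS.
3. I transfer to ice and wash with cold 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂ at pH 7.2.
4. I incubate on ice for 45–60 minutes in that buffer with 500 nM probe, 0.5% saponin and 5% BSA.
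5. I give three cold buffer washes.
6. I post-fix in 2% paraformaldehyde, allowing 10 minutes on ice and 10 at room temperature, then quench, rinse and mount.

For each cell, my index will be (Golgi mean − background) / (plasma membrane mean − background), with masks drawn from the markers. It is only relative, since the probe may detect the pools with unequal efficiency and sees only unoccupied lipid.

Support for simultaneous detection is mostly qualitative, so I need extra coverslips for inhibitors, each given separately at 100 nM for 30 minutes. GSK-A1 should dim the surface and raise my index. PI4KIIIβ-IN-10 should dim the Golgi and lower it. PI-273 should reduce endosomal and some Golgi signal. I will also image GFP-P4C cells alive and after staining to check preservation, choosing weak expressers because strong ones can block the probe.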